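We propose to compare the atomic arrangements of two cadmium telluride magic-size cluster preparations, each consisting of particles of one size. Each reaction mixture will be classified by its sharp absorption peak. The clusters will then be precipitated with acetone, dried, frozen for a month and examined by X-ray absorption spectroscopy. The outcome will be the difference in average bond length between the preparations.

Samples will be classified by their optical spectra at the time of analysis, because a label assigned to the mixture could be out of date. Oleate-capped cadmium sulfide clusters sometimes form ordinary quantum dots when purified with isopropanol and toluene, and they alternate between two structures with temperature alone. Even there, results depend on the lab, and how far this extends to telluride or acetone remains uncertain. Comparable changes here could create or erase a bond length difference.

We will therefore overlay peak-normalized ultraviolet-visible spectra from the mixture, the fresh powder, powder held through the planned storage and measurement temperatures and times, and powder recovered after X-ray exposure. Every powder will be read as soon as it is redispersed.

New absorption at longer wavelengths will be treated as possible dots, and our first response will be to try faster drying and repeat the overlay. A displaced sharp peak will prompt a retest with shorter storage or a different temperature. We will calculate the difference only from samples that retain their peak position and width and gain no new absorption.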